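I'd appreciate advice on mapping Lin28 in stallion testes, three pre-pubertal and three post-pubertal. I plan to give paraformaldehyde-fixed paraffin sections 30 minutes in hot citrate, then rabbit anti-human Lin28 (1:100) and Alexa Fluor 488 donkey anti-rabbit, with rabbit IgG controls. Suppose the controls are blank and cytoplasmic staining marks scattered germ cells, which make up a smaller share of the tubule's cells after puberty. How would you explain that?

I start with the protein in the living testis. Lin28 is a mainly cytoplasmic RNA-binding protein associated with undifferentiated spermatogonia, so scattered cytoplasmic staining fits. It is not secreted, and it should decline as those cells' descendants mature.

Next I follow it into the block. Paraformaldehyde crosslinks it in place, so little should leave in the solvents, although some epitopes become masked and need the hot citrate to expose them. Could more stay hidden in the larger adult testes? Poor fixation or retrieval would have to erase whole positive cells preferentially in adults. With similarly sized tissue pieces I think that is unlikely, and I would expect it to give faint or patchy regions instead of crisp, scattered cells.

Then the antibody has to find it, and the secondary has to turn that into fluorescence. Blank IgG controls argue against autofluorescence and general sticking, though they cannot exclude binding to a relative such as Lin28B. Lin28 is well conserved, and an unrelated target would have to reproduce both the expected cell type and compartment, so I accept the staining as Lin28, with the paralogue depending on the immunogen.

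Finally, the signal becomes a fraction. Sectioning leaves parts of cells behind, but that modest bias is small beside the change in the denominator. Before puberty, tubules hold mostly Sertoli cells and early germ cells. Afterwards they fill with spermatocytes and spermatids, so even a growing spermatogonial population can become a smaller share.

I would explain the result as Lin28 marking a subset of spermatogonia, probably undifferentiated ones, that is diluted by Lin28-negative descendants once spermatogenesis begins. It does not show that these cells are lost or make less Lin28. I would expect them on the basement membrane in adults, and counting them per Sertoli nucleus would help separate dilution from depletion.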